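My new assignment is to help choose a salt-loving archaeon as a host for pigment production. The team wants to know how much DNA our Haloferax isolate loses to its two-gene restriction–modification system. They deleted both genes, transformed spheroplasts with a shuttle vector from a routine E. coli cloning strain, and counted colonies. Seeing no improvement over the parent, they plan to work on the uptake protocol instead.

Counts like these arise from DNA surviving every barrier in a cell, so equal totals need not mean the same barriers. The parent may cut unprotected sites, while the deletion strain, deprived of its methyltransferase, may have derepressed an enzyme that cuts methylated DNA. I have no evidence that this occurs in our archaeon, but I should exclude it before we change direction.

My priority is a strain with a dead endonuclease and a working methyltransferase. For each independent batch, I will subtract the parent's log transformants per microgram from this strain's, using vector with unprotected sites. Back-transforming the mean and its interval gives fold restriction. Only a value tightly around one would justify dismissing the system.

All three strains will receive vector from E. coli, the parent and the double deletion. If the double deletion much prefers its own to the parent's, I will passage that vector through E. coli again, since an advantage due to modification should vanish.

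I will also express the methyltransferase in the double deletion before making spheroplasts. Compared with empty vector, it should rescue only methylated DNA if it silences a second nuclease.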